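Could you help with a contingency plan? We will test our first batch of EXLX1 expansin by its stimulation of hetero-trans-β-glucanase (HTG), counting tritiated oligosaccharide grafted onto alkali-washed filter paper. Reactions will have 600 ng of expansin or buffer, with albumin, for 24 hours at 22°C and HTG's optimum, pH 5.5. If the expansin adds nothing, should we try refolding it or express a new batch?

Before either, consider that you would be judging one protein under conditions chosen for another. A detector enzyme can be at its most active while responding hardly at all to the thing you want to detect, and then good and bad samples look alike.

That is what happens with this pair. At pH 5.5, even sound EXLX1 gives no significant stimulation, so you could spend weeks replacing a healthy batch. The dip is unexplained, and expansin's own broad pH range gives no warning of it.

Retest the same batch at pH 4.5, where stimulation is strongest, alongside 5.5, 6 and 6.8. The last two should give a moderate response. Use 0.15 M succinate, adjusted until a scaled-up mock mixture reaches each target, since any phosphate in the expansin buffer shifts the pH. Run triplicates, subtract inactive-HTG blanks, and adopt the pH with the largest reproducible ratio of expansin counts to buffer counts. Keep bovine serum albumin at 0.33 mg/ml throughout. Real stimulation survives a large excess of it, whereas without it any added protein might appear to help.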